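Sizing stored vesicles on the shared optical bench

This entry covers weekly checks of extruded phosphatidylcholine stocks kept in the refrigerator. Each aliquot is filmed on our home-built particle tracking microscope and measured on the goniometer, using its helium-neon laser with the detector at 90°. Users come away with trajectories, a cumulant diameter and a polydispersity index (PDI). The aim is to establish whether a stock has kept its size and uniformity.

1. Keep the microscope data weighted by particle count at every time point. Applying thin-shell scattering weights to mimic the goniometer typically gives a relative variance around 40% beneath the PDI without improving agreement in size. A stock that has broadened could still appear uniform.
2. Reconstruct the size distribution by iterative maximum likelihood from a flat guess, because noise in individually sized tracks inflates the spread. Stop when chi-squared between recorded and predicted mean squared displacement histograms changes by under 1%.
3. Compute pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m² from counts Nᵢ at diameters dᵢ. This supplies counterparts to the cumulant diameter (m) and PDI (RV).
4. Log both pairs for replicate aliquots, naming their weightings, because neither instrument alone establishes uniformity. Normally RV is within 0.05 of PDI and m is up to 20% low, or up to 40% low near PDI 0.3.
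5. Investigate wider gaps by checking for aggregates and measuring monodisperse beads on both setups. These margins have limited support and may differ on our bench.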